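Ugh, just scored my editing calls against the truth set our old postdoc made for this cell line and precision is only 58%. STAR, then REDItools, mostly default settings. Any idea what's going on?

My best bet is unfiltered SNPs and alignment artefacts, since near-default REDItools output is only a candidate list. The quickest check is to count all twelve substitution types among your false positives, separately for Alu and non-Alu positions.

1. Similar numbers of A-to-G and G-to-A changes, especially near 50% or 100% frequency, suggest genomic variants. Filter against DNA sequence from the line, or dbSNP if you have none.
2. Assorted low-frequency changes suggest sequencing or mapping errors. Keep uniquely mapped, deduplicated reads, and require base quality 25, ten covering reads and three edited reads. Ignore the outer six bases of reads, and exclude homopolymers and intronic positions within four bases of splice junctions.
3. Overwhelmingly A-to-G changes clustered in Alus are probably real sites missing from the truth set. Check them against REDIportal, and score only positions well covered in the postdoc's data. If the set required sites to vanish in an ADAR1 knockout, it may omit editing sustained by ADAR2, especially in introns. This may not apply to every line, so check whether clustered A-to-G still exceeds G-to-A in that knockout. If so, score those calls against an ADAR1/ADAR2 double knockout, or leave them unresolved and report precision as a range.
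4. Lots of T-to-C without matching C-to-T suggests minus-strand editing reported on the wrong strand. Check your strand setting against the library kit.

Before tuning much, find out how the truth set was filtered and match its editing threshold. Track recall too, since stricter filters can flatter precision. If it is still unclear, amplicon sequence about twenty disputed sites from both cDNA and genomic DNA to see which list is right.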